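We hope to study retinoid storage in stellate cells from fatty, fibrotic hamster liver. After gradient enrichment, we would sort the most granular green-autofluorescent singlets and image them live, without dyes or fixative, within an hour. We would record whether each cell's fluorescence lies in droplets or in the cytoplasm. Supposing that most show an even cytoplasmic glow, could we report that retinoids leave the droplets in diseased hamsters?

Fixation is the first suspect for smeared lipid signals, but your cells will be unfixed. The harder problem is that you would describe a population from members chosen for an extreme reading. If abnormal specimens give that reading too, the selection itself can supply the striking appearance that you then attribute to disease.

Hypertrophied mouse stellate cells give grounds for suspicion. Those with the highest side scatter mostly emerge opaque and fluorescent throughout, probably from damage, while still passing a fluorescence purity check. I don't know whether hamster cells do likewise, but your supposed result would look just the same, so it could not establish redistribution in the liver.

Image some cells before sorting. Then divide the green-bright cloud into medium and high bands on linear side scatter, preferably measured at 561 nm, and score 100–200 sorted cells per band by phase contrast and fluorescence. If the same problem is present, the diffuse cells should be opaque and concentrated in the high band. In that case, cap scatter where they begin to dominate and study the medium band that day, allowing for only about half being intact, as in mice.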